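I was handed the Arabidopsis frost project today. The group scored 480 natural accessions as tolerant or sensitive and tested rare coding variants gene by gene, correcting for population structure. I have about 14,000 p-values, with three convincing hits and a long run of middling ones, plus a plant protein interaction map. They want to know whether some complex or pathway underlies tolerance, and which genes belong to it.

HotNet2 suits the question, and my main decision is which genes get heat. I am tempted to seed the three hits and let diffusion find their partners, but too little heat travels for that to work. I should think of it as a sieve, so anything I hope to recover must be in the input. With only three genes, it might not even start.

Could I simply pour in the top hundred? Most would be noise, some of that noise would be adjacent on the map, and I could end up with more false members than real ones. Even fifty carries that risk. An elbow in the local FDR curve sounds more principled, but it is too erratic with data like these. I need a short list that reaches somewhat beyond significance.

First I will rank all m p-values, smallest first, and compute q(i) = min over j ≥ i of m × p(j)/j. Then I will count the genes on the map with q under 0.5. If I have 20 or more, I will keep them all. More likely I will fall short, and then I will take the best 20 mapped genes whatever their q-values. Those get heat equal to −log p, and every other node gets zero.

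The run will return subnetworks at four edge thresholds. I have no sound basis for preferring one δ, so the group gets all four, with recurring genes flagged. I will look at the accessions and variants behind each member, because a significant module does not vouch for all its genes. Any strong hit without partners goes in its own table.

I should also tell them that 20 is a working floor drawn from simulations. If frost tolerance is highly polygenic, it may be too short, and if the genes are scattered, the map will barely help. To gauge chance clustering, I will shuffle phenotypes within ancestry groups and redo the tests, shortlist and diffusion.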